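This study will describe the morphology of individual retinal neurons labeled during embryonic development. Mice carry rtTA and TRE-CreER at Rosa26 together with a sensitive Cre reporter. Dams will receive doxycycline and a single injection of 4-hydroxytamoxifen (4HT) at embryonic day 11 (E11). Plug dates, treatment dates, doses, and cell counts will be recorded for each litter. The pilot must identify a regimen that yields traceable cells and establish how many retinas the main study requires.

The doxycycline start day will be checked before any dose response is interpreted. An idle Tet promoter can lose inducibility, probably through epigenetic silencing, so a late start can leave retinas blank at every 4HT dose.

Doxycycline will run from E3 through E12 at a provisional 1 mg/mL in drinking water. Only litters started at E2–E4 will enter the 4HT dose comparison. Later starts will be reported separately and will not justify dose escalation. Because the window is approximate, early-start blanks will be compared with positive controls given doxycycline from conception plus 4HT. Labeling in doxycycline-only controls will prompt a lower concentration or a later start within the window.

Retinas will be classed as blank, sparse (1–50 cells), or denser, and summarized by litter. Patches will be recorded without being counted as single recombination events. The regimen with the highest traceable fraction, p, will be selected. To obtain N usable retinas, we will collect at least N/p across several litters, allowing for roughly a third to be blank even when the regimen works.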